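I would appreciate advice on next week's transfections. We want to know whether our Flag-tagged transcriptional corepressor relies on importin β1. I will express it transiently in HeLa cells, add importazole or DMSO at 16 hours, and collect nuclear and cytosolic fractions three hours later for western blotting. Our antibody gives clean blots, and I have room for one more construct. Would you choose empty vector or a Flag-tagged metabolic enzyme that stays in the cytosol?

Choose the tagged enzyme, and give it both treatments. Importazole can lower cytosolic as well as nuclear Flag signal in these cells, so nuclear loss alone may overstate the block. Empty vector cannot reveal that decline.

1. Count viable cells and blot both constructs in whole lysate against a total-protein stain. Labs disagree on how totals respond, and the enzyme may not follow your corepressor. After any sharp drop, first try reducing dose or duration.
2. Collect three independent sets of fractions. Normalize nuclear Flag to lamin A (N) and cytosolic Flag to GAPDH (C).
3. Calculate R = (N_drug / N_DMSO) / (C_drug / C_DMSO), provided nuclear signal clearly exceeds the background indicated by the enzyme. Only a uniform decline cancels out.

Unchanged totals and clean fractions let you read a nuclear fall with a cytosolic rise as redistribution. A corepressor total that rises or diverges calls for normalization to that total, plus imaging. If both totals sink similarly, require a reproducible R below one, without comparable nuclear loss of the enzyme, before claiming impaired import.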